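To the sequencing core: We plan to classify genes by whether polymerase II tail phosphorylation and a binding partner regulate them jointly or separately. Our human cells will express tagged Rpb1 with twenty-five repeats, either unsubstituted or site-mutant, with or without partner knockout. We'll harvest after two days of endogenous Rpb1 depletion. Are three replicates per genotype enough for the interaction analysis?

Reply: Replication depends first on which genotypes you need. All your samples share an engineered alteration, and a shared alteration needn't cancel out, since it may matter only when two other defects coincide.

Here it is having twenty-five repeats instead of fifty-two. That could inflate interactions and put jointly regulated genes in your "separate" class, however many replicates we run. The precedent is one fission yeast protein pair, so this is a risk to check.

A shortened array is itself a mutation, and can make epistasis look like strong synergy while the control and the site mutant alone give no warning. Please add the same four genotypes with fifty-two repeats, ideally at the endogenous locus. Budget initially for twenty-four libraries, three per genotype. We will estimate interactions and their uncertainty at each length, and classify genes from the native-length results.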